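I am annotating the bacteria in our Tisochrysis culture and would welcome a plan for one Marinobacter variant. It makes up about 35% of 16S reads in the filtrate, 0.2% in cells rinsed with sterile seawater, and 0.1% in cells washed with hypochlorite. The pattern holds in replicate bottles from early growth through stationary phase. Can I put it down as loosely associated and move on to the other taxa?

A hasty write-up might credit the bleach with removing this variant, when it was already nearly absent after seawater alone. Your label is right, and the rinse is the evidence for it.

Caution is needed when a taxon remains abundant in rinsed cells and collapses only after hypochlorite. Such a bacterium could still live inside the alga, since bleach might damage internal DNA or destroy a numerous extracellular stage. You would then call it closely associated and withhold a location until it had been imaged. Your variant has no sizeable share in the rinsed cells to explain, and your conclusion rests on two fractions that were never bleached.

Proceed in the normal way. Tabulate all three percentages, and base the classification on the contrast between filtrate and rinsed cells. Write that the variant was loosely associated and recovered mainly in the filtrate throughout growth. Attach no meaning to the difference between 0.2% and 0.1%, since traces like these can reflect carryover. You need no imaging for that description, so go on to the other taxa.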